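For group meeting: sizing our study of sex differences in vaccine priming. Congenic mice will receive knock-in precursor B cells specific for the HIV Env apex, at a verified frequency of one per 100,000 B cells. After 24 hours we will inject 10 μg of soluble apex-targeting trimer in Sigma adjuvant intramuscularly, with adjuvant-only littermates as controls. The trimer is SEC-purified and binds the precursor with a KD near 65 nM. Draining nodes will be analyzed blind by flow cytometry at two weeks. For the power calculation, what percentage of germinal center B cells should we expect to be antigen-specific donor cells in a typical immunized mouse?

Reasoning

A mouse has on the order of 50 to 100 million B cells, so one precursor per 100,000 means roughly 500 to 1,000 in the whole animal. A resting draining node holds perhaps a million B cells or fewer, which leaves at most about ten precursors there at any moment. Recirculation brings more, but they help only while intact antigen remains available.

An affinity of 65 nM should permit activation, and the verified frequency and SEC purification make failed engraftment or aggregated protein minor concerns. Affinity alone, however, does not ensure recruitment. Apex antibodies typically bind one Fab per trimer, so a soluble trimer is effectively monovalent for these cells and crosslinks their receptors poorly. Expectations drawn from multivalent nanoparticles at similar affinity therefore do not transfer.

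Ten micrograms is a few tens of picomoles, of which only a small fraction will reach and remain in the follicles after intramuscular injection. Meanwhile, endogenous cells recognizing the exposed base and other surfaces probably outnumber the donor cells considerably. Germinal centers should form, but mostly from host cells, with donor seeding reduced to a chance event. Adjuvant-only controls will define the background without improving that signal.

The typical mouse should therefore be expected to show close to zero antigen-specific donor cells, around 0.1 percent of germinal center B cells or less, with some animals negative and an occasional higher outlier. A value below 1 percent seems likely, although the exact figure is uncertain. With 10,000 germinal center events, that expectation gives ten cells or fewer, too few to support a useful comparison between sexes.

The study should not be powered on this regimen yet. A small pilot in both sexes at a tenfold or greater precursor frequency should first establish a measurable response and supply the mean and variance.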